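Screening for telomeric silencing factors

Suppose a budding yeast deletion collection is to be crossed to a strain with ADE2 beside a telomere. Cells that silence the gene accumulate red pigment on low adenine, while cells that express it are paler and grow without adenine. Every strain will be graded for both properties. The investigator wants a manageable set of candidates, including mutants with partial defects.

Pink colonies are tempting, but with fission yeast centromeric ade6+, intermediate growth is richer in known silencing genes than intermediate colour, while strong defects show about equally well either way. Start with the strongest two of four growth classes.

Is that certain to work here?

No, it is not established at budding yeast telomeres. For each readout and class, divide known silencing genes by total strains. Extend your list until known genes stop appearing, checking that mild mutants are included. Use growth unless colour does better, and confirm hits by measuring native subtelomeric transcripts.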